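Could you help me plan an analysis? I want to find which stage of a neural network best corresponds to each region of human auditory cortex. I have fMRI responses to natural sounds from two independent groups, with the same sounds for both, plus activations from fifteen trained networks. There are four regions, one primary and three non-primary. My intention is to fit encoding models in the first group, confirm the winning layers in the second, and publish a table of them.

Add a second metric before you build that table. In time-averaged auditory fMRI, group-averaged assignments across networks and regions replicate closely under either regression or representational similarity analysis (RSA), but the two agree only weakly with each other. Your second group could therefore confirm a table that RSA would substantially change. Replication checks sampling noise, and extra listeners will not remove a systematic difference.

1. In each participant, predict every voxel from each layer's time-averaged activations using cross-validated ridge regression. Choose the layer with the highest noise-corrected explained variance, and take the median over the region's voxels.
2. In the same participant, run RSA. Z-score units and voxels, and compute one minus the Pearson correlation between response patterns for every pair of sounds. Choose the layer whose dissimilarities have the highest Spearman correlation with the region's.
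3. Convert all choices to relative depth from 0 to 1, and average across participants within each group.
4. Correlate the two groups' depths across your 60 network-region pairs, once for regression and once for RSA. These are your reliabilities.
5. Correlate regression depths with RSA depths across those same pairs. This is the decisive comparison, because agreement well below both reliabilities means that the assignments depend on the method. It will not identify which metric is correct.
6. Test depth differences between regions separately under each metric, paired within network.

For trained networks that outpredict a standard spectrotemporal filter model, expect both metrics to put non-primary regions deeper than primary cortex. An order among the three non-primary regions isn't established.

Give your table a column for each metric, so that every exact layer is attached to the analysis that chose it. Build the paper's conclusion on the regional ordering that passes both sets of tests.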